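A frog biologist would naturally assume that unfed larvae in clean water live on yolk alone. Yet their guts can fill with foreign material, possibly microbes or debris, which may contribute to growth credited to yolk. Withholding one source of nourishment tests its importance only if no other takes over.

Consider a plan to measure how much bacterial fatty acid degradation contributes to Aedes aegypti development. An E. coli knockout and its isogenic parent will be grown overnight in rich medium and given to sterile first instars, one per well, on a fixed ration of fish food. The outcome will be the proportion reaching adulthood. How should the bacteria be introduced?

Something edible is entering without being counted as food, and an overlooked meal can compensate for a missing one. The inoculum occupies the place of the frog's debris. At the usual 10⁸ CFU/mL, even bacteria unable to divide can slowly bring about half of the larvae to adulthood. The knockout would then look as good as its parent, and the contribution would be underestimated.

A heavy inoculum can hide the pathway, probably by delivering metabolites already made. The bacteria cannot be filtered away like debris, so begin with few enough that they must grow on the diet. Introduce washed cells at about 10³ CFU/mL, with a 10⁸ series for comparison and uninoculated controls. Confirm that the parent supports development, and follow bacterial numbers in water and fourth instars. Fewer adults point to metabolism only when the knockout multiplies and colonises normally.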